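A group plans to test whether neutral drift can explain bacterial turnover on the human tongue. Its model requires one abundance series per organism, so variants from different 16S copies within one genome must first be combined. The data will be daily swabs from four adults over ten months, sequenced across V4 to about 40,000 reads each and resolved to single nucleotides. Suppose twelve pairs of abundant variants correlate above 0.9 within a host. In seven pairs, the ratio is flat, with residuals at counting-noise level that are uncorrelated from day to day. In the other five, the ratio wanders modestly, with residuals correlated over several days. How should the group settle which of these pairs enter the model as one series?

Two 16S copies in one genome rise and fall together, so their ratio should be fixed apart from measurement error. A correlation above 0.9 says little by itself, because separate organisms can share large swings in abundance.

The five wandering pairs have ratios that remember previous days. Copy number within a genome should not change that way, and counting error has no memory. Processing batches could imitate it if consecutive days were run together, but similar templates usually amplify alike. Does that memory mean the variants occupy different cells, though? Imagine two strains that each carry both, one with copies at three to one and the other at two to two. As the strains shift, the pooled ratio wanders, although every cell contains both sequences. Splitting the pair would create two organisms that do not exist.

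The seven flat pairs are ambiguous too. Separate species tied to one microhabitat could track each other more closely than counting noise lets us see. I cannot tell from these data how often either mistake would occur, so both sets need evidence about where the sequences reside.

The group should classify both members of all twelve pairs and search them against whole genomes, which are plentiful for oral bacteria. Merge a pair when both match exactly at separate loci in one genome, noting that a wandering ratio may reflect several strains. Keep it separate when the members match different taxa and match each other's genomes poorly. Close variants never found together should remain unresolved and be modelled both ways, because assemblies can collapse 16S copies.

I am confident in this approach, though a reference genome only shows that a pair can share a cell in these hosts.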